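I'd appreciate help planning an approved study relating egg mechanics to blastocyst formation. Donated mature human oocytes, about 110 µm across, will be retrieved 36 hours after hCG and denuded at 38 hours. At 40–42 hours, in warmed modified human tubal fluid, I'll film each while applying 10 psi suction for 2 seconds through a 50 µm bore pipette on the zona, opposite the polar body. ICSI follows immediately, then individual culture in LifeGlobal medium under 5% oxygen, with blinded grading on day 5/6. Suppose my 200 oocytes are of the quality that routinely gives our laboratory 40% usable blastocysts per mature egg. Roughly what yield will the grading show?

Your timing and culture conditions are conventional, so the yield depends on whether the eggs tolerate the aspiration. Gentle suction draws a small dome of zona into the pipette, which springs back on release. That takes roughly a few tenths of a psi, or 1–2 kPa.

Your 10 psi is about 69 kPa, or two-thirds of a full vacuum. The zona's elastic modulus is roughly ten to a few tens of kPa, and the cell inside is far softer. As a rough estimate, the aspirated length equals the pipette radius multiplied by pressure over modulus. With a 25 µm radius and a 20 kPa modulus, that gives nearly 90 µm, most of the egg's diameter. The formula fails at such strains, but it tells you to expect gross deformation. Eggs are likely to be pulled far into the pipette, with torn zonae, ruptured membranes or disrupted spindles. Two seconds is ample for this, and working opposite the polar body offers little protection when the whole cell deforms.

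Check whether 10 psi is a unit or decimal error. Before using study eggs, calibrate the pressure at the pipette, start near 0.1 psi on animal or discarded oocytes, and confirm survival. Then compare development with unaspirated siblings in a small pilot.

As written, expect far fewer than the 80 usable blastocysts these eggs would normally give, and quite possibly almost none.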